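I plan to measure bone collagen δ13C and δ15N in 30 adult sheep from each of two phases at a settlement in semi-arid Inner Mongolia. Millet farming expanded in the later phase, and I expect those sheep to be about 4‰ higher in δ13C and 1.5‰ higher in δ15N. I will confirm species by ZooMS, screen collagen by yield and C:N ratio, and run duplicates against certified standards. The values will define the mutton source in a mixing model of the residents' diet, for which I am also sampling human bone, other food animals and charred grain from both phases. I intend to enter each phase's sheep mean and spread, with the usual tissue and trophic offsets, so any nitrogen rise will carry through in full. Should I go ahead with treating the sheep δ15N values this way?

A rise of 1.5‰ in the later sheep could have several causes. They may have eaten stubble or fodder from manured millet fields, which would fit the carbon shift, or they may have grazed drier ground or pasture enriched by penning. I could not separate these from collagen alone. But the model only needs the composition of the meat people ate, and each of these routes puts heavier nitrogen into muscle as well as bone. Whatever the cause, the residents would have taken it in.

Could the rise be in my measurements without having been in the mutton? A changing share of goats might do that, but ZooMS deals with it. Degraded or contaminated collagen should be caught by yield and C:N, and duplicates against certified standards should hold analytical error well below the expected shift. Suckling would raise the values in lambs, but I am sampling adults in both phases. Thirty animals per phase should give a reasonable mean and spread.

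The offsets deserve a thought, since I am applying the same ones to both phases. The step from collagen to muscle can vary somewhat with diet, but these are adults of one species, and both tissues draw on the same dietary nitrogen. I see no reason to expect a change large enough to cancel the rise. Uncertainty in the human trophic offset affects all the sources, and gives me no grounds for discounting sheep in particular.

The more serious danger would be letting the sheep move while holding the other foods fixed. If manuring raised the millet too, I might then read higher human δ15N as more meat. But I am measuring charred grain and the other animals from both phases, so each set of residents will be compared with its own foods. Millet-fed sheep may sit closer to millet in carbon and widen the estimated ranges, though that would be a real overlap which the model ought to show.

I am confident the treatment is sound. Removing part of the nitrogen rise would give the later residents mutton they never ate and risk turning a change in sheep husbandry into an apparent change in human diet. I will go ahead with each phase's measured mean and spread as planned.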